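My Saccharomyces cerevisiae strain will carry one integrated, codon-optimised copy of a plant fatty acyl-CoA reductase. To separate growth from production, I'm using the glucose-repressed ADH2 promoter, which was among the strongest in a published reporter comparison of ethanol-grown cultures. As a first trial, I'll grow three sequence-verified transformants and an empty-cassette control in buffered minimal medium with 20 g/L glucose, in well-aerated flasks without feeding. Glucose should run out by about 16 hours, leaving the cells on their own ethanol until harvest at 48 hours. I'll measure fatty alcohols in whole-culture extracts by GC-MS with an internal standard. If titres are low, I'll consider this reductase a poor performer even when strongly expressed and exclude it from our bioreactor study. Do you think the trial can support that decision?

A low titre would have to mean that plenty of reductase was present and made little product, so I would look at what else could produce that result. Three sequence-verified transformants make a faulty clone unlikely, and the empty cassette accounts for background. Whole-culture extraction captures both retained and secreted alcohols, while the internal standard corrects for handling losses. Buffering and good aeration address the obvious obstacles to respiratory growth.

Could the promoter simply stay off? With glucose gone at about 16 hours, it has roughly 32 hours to derepress, so I expect it to switch on. Your glucose should also leave around 8 g/L ethanol, enough for some further growth, although it may not last until harvest.

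How much enzyme will accumulate is less certain. The promoter's ranking comes from ethanol-grown cultures, whereas your cells will build most of their biomass on glucose with the gene repressed. They must then make the reductase from almost nothing, through a diauxic lag and perhaps only one or two slow doublings, when protein synthesis is much reduced. ADH2 may still serve well, but its ranking does not establish the level reached under those conditions. Nor does a reporter tell you how well a plant reductase accumulates, and codon optimisation does not ensure its stability.

Nothing in the trial would expose that shortfall. All three transformants would share it, and the empty control would look the same either way. A capable enzyme that was scarce for most of the run could therefore be excluded, even though a fed bioreactor might sustain its expression much better.

As designed, then, the trial could show that the reductase works, but a low titre could not show that it performs poorly when strongly expressed. Run the flasks with one addition: measure full-length reductase at about 24 and 48 hours, for example by targeted proteomics against an abundant native protein. Exclude it only if the protein is plentiful and titres remain low. If it is scarce, treat its performance as untested.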